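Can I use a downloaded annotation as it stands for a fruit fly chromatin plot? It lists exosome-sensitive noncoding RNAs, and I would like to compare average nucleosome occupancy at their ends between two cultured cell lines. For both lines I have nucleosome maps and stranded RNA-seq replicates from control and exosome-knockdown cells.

Check it against your knockdowns first. With the S288c yeast array catalogue, most of the average 3′ dip comes from the one entry in five that exosome-mutant RNA-seq does not recover, while freshly called transcripts lack a distinct dip. A fly list might be similarly uneven.

In each line, call regions where normalised (knockdown + 1)/(control + 1) reaches about two or more. Confirm entries overlapping a call by at least 25% of either length. Compare the lines using entries confirmed in both, plot the leftovers separately, and be sceptical of differences found mainly there.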